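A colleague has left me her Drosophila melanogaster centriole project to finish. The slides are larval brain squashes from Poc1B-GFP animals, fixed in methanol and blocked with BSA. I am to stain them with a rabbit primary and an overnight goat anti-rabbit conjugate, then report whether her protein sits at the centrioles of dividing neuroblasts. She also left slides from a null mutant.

Most people would start with the goat secondary, and so will I. Goat and donkey IgG conjugates often create a false centriolar spot in this fly's mature sperm, where I would choose VHH or chicken IgY instead. These slides hold larval brain, and the sperm finding gives no reason to avoid IgG in other tissues. I will stain as planned and image the null and a routine no-primary slide at the same settings. If the signal coincides with Poc1B-GFP and both controls lack it, I will report it as centriolar.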